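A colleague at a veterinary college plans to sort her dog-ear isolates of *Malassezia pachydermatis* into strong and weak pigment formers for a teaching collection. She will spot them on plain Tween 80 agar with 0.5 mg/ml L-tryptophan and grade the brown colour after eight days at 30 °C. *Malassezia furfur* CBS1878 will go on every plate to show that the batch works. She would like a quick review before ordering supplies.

The weak point is the single agar. In *M. furfur*, CBS1878 browns on Tween 80 agar, while CBS14141 looks weak there at up to 0.5 mg/ml tryptophan despite browning dose-dependently on peptone-free modified Dixon (mDixon) or minimal agar. Her control could therefore look excellent beside an underestimated isolate. Whether this extends to *M. pachydermatis* is not established, so she should build a check into the plan.

She can make peptone-free mDixon from 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar per litre. She should plate equal inocula side by side on this and on Tween 80 agar, each with and without 0.5 mg/ml tryptophan. On days 4 and 8 at 30 °C, she should score colonies and agar against the matching tryptophan-free plate. If an isolate shows tryptophan-dependent browning on mDixon but remains pale on Tween 80 agar at day 8, the latter is underestimating it.

I would approve the plan with that addition, leaving any pale isolate unclassified until it has been on both media.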